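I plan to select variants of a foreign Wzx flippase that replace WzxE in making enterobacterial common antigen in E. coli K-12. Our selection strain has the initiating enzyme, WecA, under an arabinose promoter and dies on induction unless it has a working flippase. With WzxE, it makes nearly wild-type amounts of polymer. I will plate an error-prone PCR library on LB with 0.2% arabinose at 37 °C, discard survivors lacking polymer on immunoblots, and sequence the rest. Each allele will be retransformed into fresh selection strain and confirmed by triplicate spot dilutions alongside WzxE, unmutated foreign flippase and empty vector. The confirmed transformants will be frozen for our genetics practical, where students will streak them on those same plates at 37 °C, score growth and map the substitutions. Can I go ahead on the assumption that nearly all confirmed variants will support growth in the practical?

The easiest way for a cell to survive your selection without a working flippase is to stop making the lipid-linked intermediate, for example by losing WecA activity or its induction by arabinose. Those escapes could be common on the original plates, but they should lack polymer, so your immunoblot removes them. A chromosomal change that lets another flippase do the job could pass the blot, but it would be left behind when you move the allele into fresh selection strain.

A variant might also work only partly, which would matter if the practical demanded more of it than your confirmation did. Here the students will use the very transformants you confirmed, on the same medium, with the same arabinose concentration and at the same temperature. Is there any step at which a weak variant would face a heavier load? There could be if you moved the alleles into a strain with WecA under its native promoter. Nearly normal polymer with WzxE does not show that the supply of intermediate is the same in both backgrounds, and a slow flippase that just copes in one might fail in the other. Your practical involves no such move, so even a marginal variant only has to do what it has already done.

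Streaking asks no more of the cells than your triplicate spot dilutions, which will have distinguished growth of the whole population from occasional escapes. Ordinary freezing and recovery should not change that behaviour, and without arabinose there is little pressure favouring suppressors while you prepare the stocks.

Yes, go ahead as planned. Nearly all the confirmed variants should support growth, because the students are repeating the test that those same clones passed.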